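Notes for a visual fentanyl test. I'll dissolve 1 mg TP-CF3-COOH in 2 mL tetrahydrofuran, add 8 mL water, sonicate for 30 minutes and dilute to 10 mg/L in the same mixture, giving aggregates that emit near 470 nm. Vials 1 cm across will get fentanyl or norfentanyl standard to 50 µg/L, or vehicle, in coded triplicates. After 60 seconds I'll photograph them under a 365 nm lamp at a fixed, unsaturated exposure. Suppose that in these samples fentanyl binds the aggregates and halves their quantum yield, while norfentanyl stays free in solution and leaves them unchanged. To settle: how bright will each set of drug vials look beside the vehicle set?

Let's start with what the camera records: blue light proportional to the ultraviolet absorbed, multiplied by the quantum yield and the fraction that escapes. With dye, solvent and exposure matched, we need only ask whether the drug changes anything besides the yield.

Could it dim the vial simply by absorbing light? At 50 µg/L we have about 0.15 µM fentanyl or 0.22 µM norfentanyl. Halving the signal needs an absorbance near 0.3, which over 1 cm demands an extinction coefficient above a million per molar per centimetre. Both compounds are essentially transparent at 365 and 470 nm, so without real quenching we would see three matching sets.

Could the photograph hide the difference? The exposure is fixed and unsaturated, so neither automatic adjustment nor clipping will erase it. Ordinary image encoding does compress it, putting half the light at roughly 70 to 75% of the pixel value, but we can still see that side by side.

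We should therefore see fentanyl vials that are still blue but clearly dimmer, emitting about half as much light as vehicle, and norfentanyl vials that look the same as vehicle. Background-subtracted raw images should give ratios near 0.5 and 1.0, respectively.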